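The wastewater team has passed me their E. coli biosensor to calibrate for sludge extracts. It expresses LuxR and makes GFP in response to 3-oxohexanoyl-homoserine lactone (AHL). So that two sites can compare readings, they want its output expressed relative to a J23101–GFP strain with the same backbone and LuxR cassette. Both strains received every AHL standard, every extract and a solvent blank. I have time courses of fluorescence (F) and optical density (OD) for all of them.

Which wells belong in my denominator? Pairing each extract with its own reference well is tempting, because it might cancel whatever sludge does to the cells. But LuxR with AHL can turn J23101 down. The samples richest in signal would get the smallest divisors, and my strongest standards could read several times too high. Since this is specific to the promoter, a ratio will not remove it.

So I will use the solvent-blank reference throughout. After background subtraction, I need the mean of S = (dF/dt)/OD during exponential growth. Relative output is then S(sensor with standard or extract)/S(reference with solvent), and both sites should record that this reference contains LuxR but no AHL.

The treated reference wells can tell me how much activity is lost, as 1 − S(treated)/S(solvent). To interpret any loss, I will expose a LuxR-free J23101 strain and a LuxR-bearing PlacIQ strain too. If they also fall, I should suspect a general effect of the extract. The repression is sparsely documented, so I cannot borrow a correction factor.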